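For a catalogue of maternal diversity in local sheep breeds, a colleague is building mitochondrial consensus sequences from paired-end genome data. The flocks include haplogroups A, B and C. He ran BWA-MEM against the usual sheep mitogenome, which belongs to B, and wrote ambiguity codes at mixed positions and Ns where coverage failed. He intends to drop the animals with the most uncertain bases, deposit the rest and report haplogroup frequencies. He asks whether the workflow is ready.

He should hold off on dropping animals until each has been aligned to a reference from its own haplogroup. Sheep far from the B reference, particularly those in C, can acquire extra mixed and missing positions through mapping alone, even with deep coverage and strict filters. His cleanup could therefore remove good samples from one lineage and distort the frequencies he wants to report.

I would revise the workflow as follows.

1. Build a coding-region tree from the existing alignments and assign every sheep to a lineage, including those with many ambiguities.
2. Select a complete mitogenome near the root of each lineage. Reject candidates with gaps, nonsense variants, many private mutations or clustered reversions.
3. Align all sheep to each reference separately with identical settings. Keep deduplicated, properly paired primary alignments with mapping quality above 30. Require base quality of at least 20, depth of at least five and, for mixed calls, a minor allele fraction of at least 0.15.
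4. Count mixed and missing coding positions, and compare references within each lineage by a rank test. If lineages look worse on one another's references, that is evidence of reference bias.
5. Rebuild every consensus from its lineage-matched alignment and compare the lineages again. This is the change that matters most.
6. Only now exclude sheep whose mixed or missing count exceeds the upper quartile plus 1.5 times the interquartile range. Pool lineages if their distributions agree, and otherwise calculate separate limits. Report any heteroplasmy results both before and after exclusion.

Evidence for this effect is limited to one pipeline with mitochondrial-only references, and it may be smaller between close haplogroups. Step 4 will show how much it matters in these flocks. Ambiguities that survive remapping could still come from contamination or nuclear copies of mitochondrial DNA.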